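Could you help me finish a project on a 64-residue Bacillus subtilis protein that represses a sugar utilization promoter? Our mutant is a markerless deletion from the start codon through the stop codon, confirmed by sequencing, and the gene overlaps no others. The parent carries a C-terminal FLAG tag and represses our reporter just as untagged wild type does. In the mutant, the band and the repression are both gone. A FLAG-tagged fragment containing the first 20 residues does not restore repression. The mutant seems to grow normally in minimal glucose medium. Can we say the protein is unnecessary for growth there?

A hasty verdict of "unresolved," prompted by the inactive tagged fragment, would throw away a sound conclusion. That worry belongs to premature stop alleles. They can leave a short peptide that still works, escapes a blot for a C-terminal tag, and loses activity when tagged itself. Such an allele must be compared, untagged, with one that makes no peptide.

Your mutant lacks the entire coding sequence. It can make neither an upstream peptide nor a product from an internal start, so it is already a true null. Whether FLAG disables the fragment has no bearing on its growth. Proceed with an ordinary deletion analysis.

1. Start several independent cultures of the deletion strain and its parent from separate colonies. Include untagged wild type as a reference.
2. Preculture them all in minimal glucose medium, then dilute them to the same starting density in fresh medium.
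3. Record growth curves side by side with medium blanks, keeping temperature and aeration equal. Repeat on separate days.
4. Subtract the blanks and fit the natural logarithm of optical density against time during exponential growth. The slope is the growth rate, and doubling time is ln(2) divided by that slope. Compare lag and final density too.
5. Report the differences with confidence intervals, treating independent cultures as the replicates, so readers can see how small a defect you could have missed.
6. If you also want to attribute the reporter change to this gene, restore the full-length gene and confirm that repression returns. Use the same strain to test rescue if a growth defect emerges.

If the curves agree, write: "Deletion of the complete coding sequence caused no detectable growth defect in minimal glucose medium, so the protein is dispensable for growth under these conditions." You need no further stop alleles or fragment constructs to support that statement.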